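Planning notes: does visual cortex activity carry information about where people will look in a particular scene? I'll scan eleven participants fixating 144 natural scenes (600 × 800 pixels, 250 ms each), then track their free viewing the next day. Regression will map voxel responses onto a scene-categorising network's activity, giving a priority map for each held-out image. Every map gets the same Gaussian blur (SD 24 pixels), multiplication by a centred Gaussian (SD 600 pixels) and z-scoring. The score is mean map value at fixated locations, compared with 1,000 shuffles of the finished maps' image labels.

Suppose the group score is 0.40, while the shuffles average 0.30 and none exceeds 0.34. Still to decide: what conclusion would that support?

Let's begin with what this kind of score was built for: free viewing of photographs, where people favour the centre and photographers put interesting things there. Our scenes presumably share both tendencies, so a blurred, centre-weighted map could score above zero while knowing nothing about the image. Could that explain our 0.40?

We can size that effect from the shuffles. Because we shuffle finished maps, each keeps its blur, centre weighting and z-scoring, and only its pairing with a scene is broken. Any generic advantage is therefore in the null, and it comes to about 0.30. That is large, but to explain the result it would have to reach 0.40, and no shuffle passes 0.34. Applying the same processing to every map cannot tell it which scene it belongs to.

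The method also relies on the maps being independent of the gaze they predict. Could eye movements in the scanner supply the information? With central fixation and 250 ms presentations, there is little time for even one saccade, let alone exploration. The images are held out from the regression, and gaze is measured the next day, so there is little room for leakage.

We could therefore conclude that visual cortex activity carries scene-specific information about where people will look, with a permutation p of about 0.001. We should report the scene-specific gain as about 0.10 standard deviations of map value above the 0.30 baseline. That shows the information can be decoded through the network's features, without establishing that visual cortex itself computes a priority map or drives the eyes.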